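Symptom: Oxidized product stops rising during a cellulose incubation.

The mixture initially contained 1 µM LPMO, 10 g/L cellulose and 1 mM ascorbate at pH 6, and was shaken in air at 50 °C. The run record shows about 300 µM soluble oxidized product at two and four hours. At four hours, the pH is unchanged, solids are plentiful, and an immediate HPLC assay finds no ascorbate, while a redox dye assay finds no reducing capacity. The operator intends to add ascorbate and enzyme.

**Assessment:** Replenishing both reagents can be counterproductive when the enzyme has become inactive while usable reductant remains. Under those circumstances, enzyme alone restores production, and additional ascorbate probably exposes it to damaging amounts of peroxide. A product-to-ascorbate ratio of 0.3 would ordinarily leave that possibility open.

In this run, however, the reductant was measured and is gone. Side reactions and oxidation on the solid also consume ascorbate, so a modest soluble yield is consistent with complete depletion. There is no reserve for new enzyme to draw on, and the intended addition is appropriate.

**Action:** Prepare fresh ascorbate and restore it to 1 mM. Add 1 µM copper-loaded LPMO as well, since the first dose may have lost activity. Use a stock from which excess copper has been removed, because free copper speeds ascorbate oxidation. Resume shaking at 50 °C.

**Verification:** Sample immediately after the addition and again after about 20 hours. Filter, digest with endoglucanase, and quantify the oxidized dimers and trimers. An increase between these samples confirms the restart.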